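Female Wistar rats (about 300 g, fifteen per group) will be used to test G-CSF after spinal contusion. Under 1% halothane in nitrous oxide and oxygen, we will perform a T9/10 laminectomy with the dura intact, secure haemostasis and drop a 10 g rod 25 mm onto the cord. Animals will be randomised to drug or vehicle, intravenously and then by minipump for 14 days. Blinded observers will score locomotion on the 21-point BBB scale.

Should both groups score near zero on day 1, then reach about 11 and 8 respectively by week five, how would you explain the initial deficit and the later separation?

Your score begins as a descending command from the brain, which must cross T9/10, engage the lumbar stepping circuits and move the legs. The first place it could be lost is the exposure itself, since a laminectomy can bruise the cord or leave a compressing clot. To explain scores near zero, though, surgery would have to paralyse both hindlimbs in nearly every rat. With the dura intact and bleeding controlled, laminectomy alone normally leaves rats at or near 21, and the anaesthetic has worn off by day 1. Randomisation also spreads any occasional surgical damage across both groups.

The impact, by contrast, is easily sufficient. It tears some axons and silences others through ionic disturbance, oedema and ischaemia, while the intact lumbar circuits abruptly lose their descending drive. Over the following weeks, some silenced fibres die or lose myelin, and others resume conduction in a spared rim of white matter. Those survivors, together with adaptation below the lesion, produce spontaneous recovery.

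Finally, movement becomes a number, and here the scale could magnify a modest difference. A score of 8 means sweeping or plantar placement without weight support, whereas 11 means frequent to consistent weight-supported plantar steps without forelimb and hindlimb coordination. A little extra spared tissue can carry a rat across that boundary, so three points does not tell you how much cord was saved. It is still a real functional gain that blinded observers can readily see.

I would attribute the initial deficit to the contusion and accompanying spinal shock, and the vehicle group's rise to about 8 to the spontaneous recovery expected after this drop. The separation is best read as G-CSF improving locomotor recovery. Reduced secondary loss of axons and oligodendrocytes, or enhanced plasticity, are plausible mechanisms, and measuring spared white matter would help you distinguish them.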